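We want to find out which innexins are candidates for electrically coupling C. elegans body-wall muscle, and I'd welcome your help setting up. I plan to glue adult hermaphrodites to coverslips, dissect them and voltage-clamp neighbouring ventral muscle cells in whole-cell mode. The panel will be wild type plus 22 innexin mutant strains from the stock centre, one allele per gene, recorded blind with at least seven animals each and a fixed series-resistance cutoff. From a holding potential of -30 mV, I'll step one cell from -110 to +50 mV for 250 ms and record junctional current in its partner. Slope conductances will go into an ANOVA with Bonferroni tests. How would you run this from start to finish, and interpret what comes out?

Let's imagine our shortlist proves wrong despite clean recordings. One cause could be a background mutation, which blinding cannot reveal. It would have to cut muscle coupling substantially, and few random mutations will do that, whereas innexins form the channels themselves. That is unlikely enough for a candidate screen.

We could also mistake geometry for genotype, because coupling depends on which neighbours we patch. We prevent that by always using the same anatomical pair, from adjacent rows within one ventral quadrant.

Finally, series resistance compresses large conductances. Roughly, 20 megohms across both pipettes against a 3 nS junction costs 6%, too little to hide a major defect.

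So we proceed as planned. We confirm genotypes, note which alleles are likely nulls, and interleave staged young adults with wild type. We glue, dissect and patch one pair per animal, holding both cells at -30 mV. Our steps then give junctional voltages from -80 to +80 mV. We measure the partner's baseline-subtracted current in a fixed window after the capacitive transient, fit the linear region around zero, and recheck series resistance afterwards. We compare each mutant with wild type, making 22 Bonferroni comparisons.

Strains with significantly lower conductance give us valid candidates, and we should expect partial reductions, including in unc-9, since several innexins can contribute. Seven animals will reliably detect only differences of roughly two standard deviations, so negatives do not exclude small or redundant roles, and the three untested innexins remain open. We then confirm hits with a second allele or muscle-specific rescue, and use double mutants to ask which act together.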